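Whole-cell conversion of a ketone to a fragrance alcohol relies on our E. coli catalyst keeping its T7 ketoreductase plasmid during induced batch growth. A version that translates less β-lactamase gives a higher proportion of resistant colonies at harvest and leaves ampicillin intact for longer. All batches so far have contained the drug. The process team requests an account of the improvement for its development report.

Attribution will rest on whether the advantage survives in antibiotic-free medium. Existing batches cannot settle this, because lowering β-lactamase changes both drug exposure and the cost of carrying the plasmid.

Both catalysts will be grown in replicate under all four combinations of ampicillin and inducer being present or absent. We will plate at induction, at intervals of a few hours, and after overnight growth. Retention will equal the selective count divided by the nonselective count, on plates verified to kill the host and fully recover each construct.

For each condition and time, we will subtract the original catalyst's retention from the new one's. Comparable gains with and without ampicillin will be reported as independent of selection. A gain that falls without ampicillin will support a selective contribution. Either reading will be checked against the measured period of inhibitory drug concentration.

Lower marker burden is our working hypothesis and will remain an inference. Benefits vary with the expressed protein and may only delay loss, so improved alcohol yield will not be claimed unless measured.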